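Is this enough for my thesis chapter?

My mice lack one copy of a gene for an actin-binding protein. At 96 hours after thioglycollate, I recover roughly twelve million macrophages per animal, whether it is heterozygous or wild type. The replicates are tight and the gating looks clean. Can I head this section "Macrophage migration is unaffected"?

Not yet. Poorly motile cells may arrive slowly and leave slowly, so twelve million could conceal a real defect.

Make them leave. On day 4, randomly give each genotype intraperitoneal LPS (1.25 µg) or PBS, then lavage four hours afterward. Wild-type numbers must clearly drop. A smaller proportional drop in heterozygotes suggests defective exit, which you test through the genotype-by-treatment interaction on log counts.

However that turns out, compare LPS-naive cells in transwells, analyzing basal and MCP-1-stimulated movement separately. Keep your heading only if both assays demonstrate equivalence within limits set in advance.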